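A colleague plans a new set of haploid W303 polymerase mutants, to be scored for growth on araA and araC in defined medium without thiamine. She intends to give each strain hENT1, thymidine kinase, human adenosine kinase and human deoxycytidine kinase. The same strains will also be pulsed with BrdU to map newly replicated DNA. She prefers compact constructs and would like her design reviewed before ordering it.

The design fits the work. Had she wanted only araA and araC sensitivity, adenosine kinase and deoxycytidine kinase would have sufficed in this strain and medium, and a transporter would have been an avoidable extra. However, these cells must also incorporate BrdU, and hENT1 with thymidine kinase is the right equipment for that. Each of the four genes therefore has a job.

She should order the construct as drawn, blot for both drug-activating kinases across the panel, and begin her growth tests at 10 and 20 μM of each drug.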